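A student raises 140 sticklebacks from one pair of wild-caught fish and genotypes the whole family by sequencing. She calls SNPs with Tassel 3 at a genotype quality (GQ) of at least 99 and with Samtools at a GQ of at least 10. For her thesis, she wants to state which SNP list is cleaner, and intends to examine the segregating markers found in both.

**What would her comparison miss?**

It misses monomorphic sites turned into SNPs by false heterozygotes, which can be abundant even at GQ ≥99.

**How should she sort each complete list?**

She should calculate the proportion of called fish that are heterozygous per site. Under 0.2 suggests AA×AA, and over 0.8 suggests AA×aa. Intermediate sites are Aa×Aa when minor allele frequency exceeds 0.37, and otherwise AA×Aa.

**What should she count?**

She should count Mendelian errors within each class, adjusting cutoffs to match intermediate-class call totals. Above all, every AA×AA call carrying the minor allele is an error.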